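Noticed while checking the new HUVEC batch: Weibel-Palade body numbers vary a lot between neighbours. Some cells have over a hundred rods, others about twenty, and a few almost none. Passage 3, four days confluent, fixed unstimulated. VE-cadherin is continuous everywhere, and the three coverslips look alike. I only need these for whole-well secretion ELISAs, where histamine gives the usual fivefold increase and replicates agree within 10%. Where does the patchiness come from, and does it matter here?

This is normal HUVEC heterogeneity, and it doesn't matter for your ELISAs. Each well averages over thousands of cells, and a fivefold histamine response with replicates within 10% shows that the batch is working well.

The patchiness has a few ordinary sources:

- VWF expression varies considerably between individual endothelial cells and can switch over time. Because VWF drives Weibel-Palade body formation, cells making little of it have few rods.
- Cells have different histories. Division splits the granule store between daughters, and rebuilding it takes days, so those that settled into the monolayer earliest tend to hold more.
- If the batch is pooled, differences between donors add to the spread.

Continuous VE-cadherin, including around the nearly empty cells, argues against contaminating fibroblasts or smooth muscle cells, and three similar coverslips make a staining accident unlikely.

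Go ahead with the batch, keeping seeding density, days at confluence and feeding schedule constant, and staying within a narrow passage range, such as 3 to 5. When comparing treatments or batches, lyse the cells afterwards and express release as a percentage of total VWF (medium plus lysate), so that a change in storage isn't mistaken for a change in secretion. Save today's images as a baseline, too, in case the histamine response drops at later passages.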